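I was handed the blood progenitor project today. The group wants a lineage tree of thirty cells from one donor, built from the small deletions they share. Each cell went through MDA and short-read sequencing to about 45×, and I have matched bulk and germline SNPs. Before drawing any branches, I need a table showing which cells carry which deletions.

Missed calls will separate true relatives. If I insist on flawless SNP linkage, I'll lose about 30% of real calls to badly clipped or misplaced reads resembling reference. So I'll forgive one on the deletion's haplotype, and no deletion reads on the other.

That invites chimeras, so I'll calculate each cell's candidates at support c per position with c phaseable reads. From two reads upward, I'll fit a plateau plus exponential decay, cutting where the decay first makes up under 10% of the remaining summed rate. Cells without decay stay off my tree.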